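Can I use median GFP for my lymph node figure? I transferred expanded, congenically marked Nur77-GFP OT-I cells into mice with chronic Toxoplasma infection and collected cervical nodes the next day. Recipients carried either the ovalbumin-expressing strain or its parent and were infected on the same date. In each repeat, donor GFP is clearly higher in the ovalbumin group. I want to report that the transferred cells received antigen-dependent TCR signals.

Yes, report GFP as planned. Calculate the donor median for each mouse and compare the infections, treating experiment as a block.

The reporter can mislead when expanded cells sit in chronically infected hosts for about a week, by which time GFP may look identical with and without antigen. Division-dye dilution against parental infection then has to decide. Your next-day signal already separates the ovalbumin group from time-matched parental controls reproducibly, which is exactly the validation the reporter needs. You do not need a proliferation assay to support this claim.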